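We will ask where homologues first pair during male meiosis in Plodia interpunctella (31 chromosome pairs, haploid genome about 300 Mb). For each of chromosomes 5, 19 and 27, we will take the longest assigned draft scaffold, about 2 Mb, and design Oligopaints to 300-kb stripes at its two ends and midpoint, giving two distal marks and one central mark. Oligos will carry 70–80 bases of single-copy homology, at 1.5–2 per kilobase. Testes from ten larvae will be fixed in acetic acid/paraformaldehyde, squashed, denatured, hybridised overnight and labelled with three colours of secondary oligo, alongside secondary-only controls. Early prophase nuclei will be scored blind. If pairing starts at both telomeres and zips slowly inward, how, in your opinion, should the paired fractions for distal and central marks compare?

Oligopaints label wherever their sequence lies, so a stripe at the end of a scaffold marks a chromosome end only if the scaffold reaches that far. Here, 300 Mb divided among 31 chromosomes gives an average of roughly 10 Mb, so a 2-Mb scaffold covers only about a fifth of a typical chromosome. Even a chromosome half that size would be mostly uncovered. At most one outer stripe could be near a telomere, and quite possibly neither is. The middle stripe is also unlikely to mark the chromosome's centre.

With correctly placed probes, slow zipping from both telomeres would give higher paired fractions at both distal marks than at the centre in early prophase, with the centre catching up later. Your marks, however, are neighbours about 850 kb apart. I would expect similar paired fractions, or a modest gradient running from whichever outer mark is nearer a telomere. The middle mark would be last only if the scaffold happened to span the region where the two fronts meet. You could therefore wrongly reject a correct model, and neither blind scoring nor secondary-only controls would reveal the error.

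Before ordering oligos, obtain a chromosome-scale assembly or order the scaffolds by Hi-C or linkage mapping. Then redesign against the true subtelomeric regions and midpoints, and confirm the positions on pachytene spreads with a probe for the insect telomere repeat, TTAGG.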